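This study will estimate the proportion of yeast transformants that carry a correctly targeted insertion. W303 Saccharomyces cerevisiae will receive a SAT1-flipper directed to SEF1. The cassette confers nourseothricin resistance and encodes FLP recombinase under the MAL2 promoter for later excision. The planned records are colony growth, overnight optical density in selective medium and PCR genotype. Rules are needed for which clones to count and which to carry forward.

Correct targeting will be defined by PCR, and liquid growth will never be grounds for exclusion. W303 carrying this cassette at SEF1 grows weakly in nourseothricin broth despite growing on nourseothricin agar, so filtering on density would misclassify true integrants.

Transformants will be selected and propagated on YPD (yeast extract, peptone, dextrose) agar with 10 or 75 µg/mL nourseothricin, at a dose that prevents parental growth. The targeting proportion will be the number of PCR-confirmed clones divided by the number with an interpretable PCR result. Unresolved reactions will be repeated from the plates.

Selective broth will be evaluated separately before any procedure depends on it. A confirmed clone and the parent will be inoculated at matched density into YPD with 0, 10 and 75 µg/mL drug and streaked on corresponding agar. Density will be recorded the next day, and plate growth after two to three days. A broth will be approved only if the clone grows well and the parent is stopped. Failing that, all confirmed clones will go forward on selective plates.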